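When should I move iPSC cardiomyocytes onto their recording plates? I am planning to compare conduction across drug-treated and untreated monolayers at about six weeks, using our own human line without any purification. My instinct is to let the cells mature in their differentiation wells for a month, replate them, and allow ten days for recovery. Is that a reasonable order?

Check that order in your line before committing to it. In m34Sk3 differentiated by Wnt modulation, unpurified cultures replated on day 21 or later end up as largely separate clusters. They conduct slowly, with broken waves or skipped beats, even after ten days or more of recovery. Those replated by day 18, or never lifted, conduct evenly. Whatever underlies the change, moving the cells early and maturing them on the recording plate avoids defects that could pass for a drug effect.

Your line and protocol will not necessarily share that cutoff. Take sister wells and replate some around day 15 and others around day 25, at the same viable density. Add a day 30 set if that is the date you hope to use, and leave a further set undissociated. Map them all around day 40, pacing at 60 and 100 beats per minute, and compare speed, wavefront continuity and capture.

Accept a late transfer only if its sheets are uniform and as fast as the early ones. Until then, plate both treatment groups on day 15 and mature them in place.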